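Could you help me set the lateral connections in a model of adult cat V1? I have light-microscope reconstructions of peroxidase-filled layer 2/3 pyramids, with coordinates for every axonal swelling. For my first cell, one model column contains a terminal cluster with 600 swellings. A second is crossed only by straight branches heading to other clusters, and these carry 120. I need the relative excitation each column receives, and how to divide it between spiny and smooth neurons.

The step that most affects your ratio is turning swellings into synapses. Using the coordinates directly would give the second column nearly twice its due, because only around half the swellings on passing branches make synapses. The rest enclose mitochondria and have no vesicles.

First, label every coordinate as belonging to a cluster or a link. Keep all cluster points, and keep each link point with probability 0.55. Your columns then expect 600 and 66 synapses, a ratio near 9:1 where the raw counts suggest 5:1.

Second, start with the same weight per synapse in both columns. Postsynaptic density size gives no reason to weaken the link synapses, although that is anatomical evidence and does not establish physiological strength. Assign roughly four-fifths of the contacts in each column to spiny neurons.

Finally, rerun the model with link probabilities of 0.4 and 0.7, giving the second column 48 to 84 synapses. The calibration is thin, so if the network's behavior changes across that range, have the fraction measured by serial electron microscopy in your material.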